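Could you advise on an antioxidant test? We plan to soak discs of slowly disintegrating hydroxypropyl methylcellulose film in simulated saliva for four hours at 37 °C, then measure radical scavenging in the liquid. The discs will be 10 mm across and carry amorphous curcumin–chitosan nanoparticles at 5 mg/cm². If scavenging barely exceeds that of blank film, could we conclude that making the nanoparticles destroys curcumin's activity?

You would be judging a barely soluble compound from one generous dose. Materials like that sometimes do less as you add more, because they can collect into forms that are unavailable. Certain plant flavonols, for example, hold back staphylococci at moderate concentrations yet allow growth at higher ones, possibly through clumping, so a top-dose screen discards them.

Your loaded disc is that top dose. Its particles probably dissolve faster than curcumin can leave the gel, until the drug precipitates inside. The liquid would scavenge poorly even with perfectly active curcumin, and you would blame a sound preparation.

In this film, going from 1 to 5 mg/cm² can more than halve the milligrams released. You can't assume that the heavier disc supplies at least as much as a lighter one. Test both loadings, measure curcumin in each liquid, and compare scavenging with fresh curcumin at matching concentrations. Assay the spent discs for the remainder. If you need the high loading, use hydroxypropyl starch, which disintegrates sooner and releases most of its load within four hours. Don't spend time adding alginate, which helps only at low loading.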